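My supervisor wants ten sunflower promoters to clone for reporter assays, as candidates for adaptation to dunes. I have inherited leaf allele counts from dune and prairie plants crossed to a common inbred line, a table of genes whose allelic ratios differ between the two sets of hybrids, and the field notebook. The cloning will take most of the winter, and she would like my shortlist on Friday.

The natural move is to clone the ten strongest hits. But alleles can respond unequally as a morning warms, so consecutive harvests could put hundreds of false candidates in that table.

I will first plot population against the notebook's collection order. If they are intermixed, I will rank on the population term in a weighted fit of log2 ratio = population + block + team + cubic order within team. If one followed the other, adjustment cannot be trusted. Friday's answer will then be that the table is confounded, and cloning should await an interleaved harvest.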